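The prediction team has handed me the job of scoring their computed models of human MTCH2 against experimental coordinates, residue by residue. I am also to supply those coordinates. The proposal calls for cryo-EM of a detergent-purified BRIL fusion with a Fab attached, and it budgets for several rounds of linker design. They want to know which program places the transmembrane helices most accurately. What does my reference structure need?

It needs density that I can build into independently. If I fit a prediction into a vague envelope, my scores will simply favor that prediction. The proposed sample invites this, because a well-designed BRIL fusion of MTCH2 gives clear BRIL and an insertase too blurred to model. Borrowing a nanobody-binding loop from the relative UCP1 and enlarging the nanobody gives roughly 3–4 Å, which is enough to build.

So I will put UCP1 residues 198–218 in place of MTCH2 203–222 and add L199V, A200Y and T226A. I need three binders: pMb65 adapted for NabFab, NabFab itself and an anti-Fab nanobody. After solubilizing in 2% undecyl maltoside and purifying in 0.07%, I will combine the target with those binders, in that order, at a 1:1.5:2:2.5 molar ratio overnight at 4°C. The size-exclusion peak goes onto grids at 3.4–5.9 mg/ml, and processing ends with local refinement masked on MTCH2.

I will move the linker budget to binder production and score the predictions only on native residues outside the graft.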